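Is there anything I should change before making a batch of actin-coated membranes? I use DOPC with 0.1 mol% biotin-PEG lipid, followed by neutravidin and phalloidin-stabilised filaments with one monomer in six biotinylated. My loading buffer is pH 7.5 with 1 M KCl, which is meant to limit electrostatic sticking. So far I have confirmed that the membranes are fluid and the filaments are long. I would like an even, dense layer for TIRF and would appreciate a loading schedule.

Go ahead with your buffer. High salt causes trouble when the linker is avidin, whose positive charge draws negative actin close enough for biotin to bind. Screening that attraction can leave the membrane almost empty. You are using neutravidin, which carries little net charge at this pH and does not depend on that attraction. It captures filaments in about ten minutes at 1 M KCl, if anything slightly faster than at low salt.

The ordinary schedule will do.

1. Cover the membrane with enough neutravidin to saturate it. Flush away the free protein so that it cannot crosslink filaments in solution.
2. Cut the end off a pipette tip and gently add filaments to a final actin concentration of roughly 10–100 nM. Keeping them dilute helps you avoid tangled clumps.
3. Give them ten minutes, take an image, and add another portion. Stop when a new portion no longer increases coverage, which normally takes two to five rounds.
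4. Flush with five to ten chamber volumes of the same 1 M buffer.
5. View the surface in TIRF, where fully tethered filaments look like still lines. Switch to widefield to see whether any spots are really long filaments pinned at one point. Filaments floating above an already dense layer simply mean that you have saturated it.
6. Exchange into your imaging buffer and make sure the layer stays put.

Include the usual control chamber, using either neutravidin blocked with free biotin or filaments without biotin. It should remain nearly empty. The guidance on loading comes largely from qualitative images, and coverage alone cannot show what holds the filaments down, so this is your check that they are attached through biotin. If the first chamber is dense and the control is clean, make the rest the same way.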